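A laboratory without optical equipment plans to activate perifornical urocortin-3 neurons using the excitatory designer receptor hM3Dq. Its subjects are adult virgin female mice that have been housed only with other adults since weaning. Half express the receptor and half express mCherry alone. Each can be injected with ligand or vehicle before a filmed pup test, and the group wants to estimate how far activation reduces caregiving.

Consider what produces each measurement. Care in a session equals a female's starting tendency, plus what she has learned from pups, minus the suppression that activation can achieve given that learning. Giving vehicle first assumes that the last term stays fixed. Yet one undisturbed first encounter can establish parenting that these neurons no longer override, so the reference measurement can erase the effect. A counterbalanced crossover runs that risk in half the animals. The design follows from this.

1. Because the first encounter must occur during activation, keep females pup-naive. Habituate them to the room and injections without pups, and do not screen for retrieval.
2. Because a reference is still needed, give ligand, vehicle, then ligand. Treat mCherry controls identically, and use fixed gaps long enough for the drug's action to end.
3. Because exposure teaches, limit it. Put two pups aged one to four days opposite the home-cage nest, and remove them five minutes after first snout contact, or immediately if one is bitten.
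4. Record pups retrieved, latency, time in the nest with pups and investigation bout length. Retain non-retrievers with censored latencies.
5. Because naive controls also start poorly, the first session may show little. Test the group-by-session interaction, expecting controls to improve and receptor females to worsen in session three.
6. The difference d = vehicle − second ligand equals suppression minus practice. Remove practice with z = (d − mean control d) / s, where s is the pooled within-group standard deviation of d. Average z for fraction retrieved and fraction of time in the nest with pups.
7. Verify control improvement, locomotion and expression. Compare groups under vehicle, since carryover shrinks d. Treat this unvalidated score as a trait only if it varies more in receptor females and agrees with latency changes.

The design cannot separate acute from cumulative effects. Its supporting evidence is thin and comes from optogenetics, so pilot both orders if animals allow.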